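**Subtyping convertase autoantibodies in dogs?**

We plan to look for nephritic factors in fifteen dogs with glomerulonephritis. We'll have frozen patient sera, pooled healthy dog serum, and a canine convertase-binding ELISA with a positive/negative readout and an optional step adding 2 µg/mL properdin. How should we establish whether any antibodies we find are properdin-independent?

**Best answer**

That optional step offers just one dose of a modifier and two possible answers. With such a design, anything short of near-complete inhibition can look like indifference, especially in strong samples.

In humans, antibodies that work in serum only when properdin is blocked commonly stay ELISA-positive at your dose. Whether dogs have this type is an open question, but if they do, you could mislabel it as independent.

Treat continued positivity as leaving the subtype undetermined. Mix patient and healthy dog serum equally, and measure convertase stabilization with and without properdin, first verifying that your inhibitor or depletion works in dogs. Set scoring times and cutoffs separately for each condition using healthy animals. Reserve "independent" for activity in both, and use "inhibited" for activity only without properdin. Then titrate properdin in the ELISA, from zero to beyond half-maximal inhibition, to see whether the binding curves support those assignments.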